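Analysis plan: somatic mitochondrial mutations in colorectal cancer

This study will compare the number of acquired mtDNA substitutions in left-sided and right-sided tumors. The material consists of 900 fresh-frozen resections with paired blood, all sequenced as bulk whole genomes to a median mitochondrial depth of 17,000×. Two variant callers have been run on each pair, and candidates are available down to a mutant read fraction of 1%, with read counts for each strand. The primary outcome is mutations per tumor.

The primary analysis will count variants above 5% heteroplasmy unless the checks below support a lower limit. Counting every candidate could inflate the outcome severalfold, because systematic errors persist at any depth, can be shared by callers and strands, and can cross 1% in a tumor while staying beneath it in blood. The limit will be fixed before tumor side is examined.

Reference calls will require both callers, more than 5% in tumor, less than 1% in blood, and a minimum of two supporting reads on each strand. Positions 513–525 and 3105–3109 will be removed throughout.

We will display the reference spectrum by strand and trinucleotide context. C>T on the heavy strand and T>C on the light strand should dominate. The control region, where this bias reverses, will have its own panel.

Candidates at 3–5%, 2–3% and 1–2% will be displayed identically. Loss of strand asymmetry or a gain in transversions, particularly T>G, will be taken as a sign of artifacts. An absence of oxidative C>A will not suffice to clear an interval.

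For each interval, the approximate minimum artifact share will be calculated as (p − r)/(1 − r), where p and r are the proportions of the suspect substitution in the interval and the reference. This assumes that the true spectrum does not depend on heteroplasmy.

The limit will move down only as far as every added interval resembles the reference. This check is needed because evidence for 5% is narrow and workflows differ. Final burden and recurrent positions will be checked against independent colorectal cohorts, after which the two sides will be compared.

Intervals with abnormal spectra will be reported as unresolved and will not be used to project undetected mutations. Their exclusion will not imply that low-level mutations are rare. Any claim about them will require validating a subset in independent, error-corrected libraries.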